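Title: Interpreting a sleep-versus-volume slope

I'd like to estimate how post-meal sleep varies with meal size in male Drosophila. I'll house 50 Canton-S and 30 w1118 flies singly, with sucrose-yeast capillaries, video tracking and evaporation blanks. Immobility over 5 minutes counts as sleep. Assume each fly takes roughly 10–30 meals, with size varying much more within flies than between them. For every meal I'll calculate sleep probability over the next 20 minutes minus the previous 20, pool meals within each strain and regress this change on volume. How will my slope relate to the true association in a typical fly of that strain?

Let's split our pooled slope into two pieces, one comparing meals within flies and one comparing the flies' averages. Each contributes according to its share of the variance in volume. Since size varies mostly within flies, the first dominates unless the between-fly relationship is far steeper.

We might worry that a fly with 30 meals counts roughly three times as much as one with 10. That only matters if frequent feeders also have different slopes. With meal counts varying by roughly 30% around their mean, even a correlation of 0.5 shifts our estimate by only about 0.15 of the between-fly standard deviation in slope. That is small.

Now we can walk through the apparatus. Sucrose and yeast supply nutrients as well as volume, so our slope belongs to this diet. The chamber, camera lighting and transfer can alter baseline sleep, but subtracting pre-meal sleep removes most steady effects. The capillary loses water, slightly concentrating the food and mimicking intake. Our blanks correct the average loss, and little evaporates during one brief meal. Leftover reading error would flatten the slope, but its variance would need to reach about a quarter of the true meal-size variance to cost us 20%, which is unlikely with clearly resolved meals.

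So we should expect our slope to approximate the association in a typical fly of each strain, with the same sign and similar size. We should cluster the standard errors by fly, because treating meals as independent can overstate precision.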